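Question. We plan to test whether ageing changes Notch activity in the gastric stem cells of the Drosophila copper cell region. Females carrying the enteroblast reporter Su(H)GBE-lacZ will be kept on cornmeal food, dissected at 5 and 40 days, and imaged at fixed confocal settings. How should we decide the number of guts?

Model answer. The readout was established on strongly responding cells. Any response below its threshold registers as nothing, however often it is measured. Similarly, tryptophan-free medium induces starvation genes in Chlamydia without causing transcript loss within a susceptible gene, probably because that readout needs a harsher shortage.

Gastric stem cells may likewise fall below this reporter's threshold at both ages. A power calculation would then rest on noise, and we could wrongly report no change.

Intestinal stem cells have low Notch activity that Su(H)GBE-lacZ misses but E(spl)mβ-lacZ detects, beside much brighter enteroblasts. Pilot mβ in the gastric region, which needs its own validation. A real signal should exceed reporter-free background and vanish under adult-restricted Notch RNAi. Only then calculate the sample size from its variation between guts.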